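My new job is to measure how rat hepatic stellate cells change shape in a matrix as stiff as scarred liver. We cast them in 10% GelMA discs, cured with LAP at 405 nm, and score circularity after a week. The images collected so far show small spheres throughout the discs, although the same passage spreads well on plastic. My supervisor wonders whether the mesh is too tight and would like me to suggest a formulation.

A dead cell scores as round too, so I will run a live/dead stain before blaming the mesh. Illuminated LAP can kill pancreatic stellate cells at exposures usually thought mild, probably through the radicals that cure the gel. Lowering the GelMA concentration would leave that hazard in place. Liver cells may share the sensitivity, but that is an extrapolation I need to test.

The step most likely to help is loading the cells beforehand with N-acetylcysteine (NAC), a radical scavenger and glutathione precursor. Putting it in the gel could interfere with setting. I will make discs with and without pretreatment.

1. I will dissolve NAC in water at 163 mg/mL for a 1 M stock, bringing it to pH 7 with sodium hydroxide.
2. Immediately before harvest, the flasks get 5 mM NAC in medium for two hours at 37 °C. Going higher can give less protection.
3. After three PBS washes, I will detach and pellet the cells.
4. I will resuspend them at one million per mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. That is only a tenth of the familiar 0.1% w/v.
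5. I will cure promptly at 5.5 mW/cm² for 120 seconds, which multiplies to 660 mJ/cm², and add ordinary medium. The final settings will be the lowest LAP and light that reach our stiffness.

On day 7, I will look for connected stars and repeat the stain. For numbers, I will digest discs in 3 mg/mL collagenase for 30 minutes and run annexin V/propidium iodide cytometry. Comparing ACTA2, CTGF, IL6 and LIF with monolayers will screen for unintended activation, though a match cannot establish quiescence.

Some death will remain. If it is heavy, gel-free wells given nothing, light, LAP or both will separate photochemical injury from matrix effects. Only living cells can tell me about confinement.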